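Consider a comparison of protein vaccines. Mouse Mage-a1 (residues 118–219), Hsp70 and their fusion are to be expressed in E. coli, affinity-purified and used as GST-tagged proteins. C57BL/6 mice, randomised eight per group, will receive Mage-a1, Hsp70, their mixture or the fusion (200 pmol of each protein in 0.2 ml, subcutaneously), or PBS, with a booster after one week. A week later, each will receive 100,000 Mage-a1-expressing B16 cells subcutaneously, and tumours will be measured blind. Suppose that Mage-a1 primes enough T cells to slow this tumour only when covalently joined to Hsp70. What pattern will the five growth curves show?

Start with what a dendritic cell near the injection site encounters. In the first minutes to hours it takes up protein, then carries it to the draining node and presents peptides over the next few days. With the fusion, every Hsp70 molecule it captures brings Mage-a1 along. With the mixture, the two can diffuse and be captured separately, and on your assumption that primes too few T cells to matter. A week after the booster, the fusion-primed cells should still be expanded and responsive when the tumour arrives.

That dendritic cell also meets GST, which is foreign, and probably some E. coli endotoxin. Could these delay tumours on their own? GST-specific T cells and antibodies may well appear, but the B16 cells carry no GST tag for them to recognise. Any help that GST provides is also available in the Mage-a1 and mixture groups, which you have supposed fall short.

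Endotoxin would provoke cytokines within hours, but that response largely subsides over a few days. To shift the curves, it would have to remain strong enough a week later to kill much of an inoculum of 100,000 aggressive, poorly immunogenic cells. That is unlikely from residual contamination in roughly 8 to 27 micrograms of purified protein per dose. Measuring endotoxin in each preparation is sensible, since the levels can differ, but the Hsp70 and mixture groups should already reveal any general effect of bacterially produced protein.

Expect four curves to run close together and one to lag. Tumours in the PBS, Mage-a1, Hsp70 and mixture groups should become palpable at roughly one to two weeks and then grow rapidly. Those in the fusion group should grow more slowly, perhaps appear later, and be smaller at matched times. Your assumption predicts a delay, and most of those mice may still develop progressive tumours.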